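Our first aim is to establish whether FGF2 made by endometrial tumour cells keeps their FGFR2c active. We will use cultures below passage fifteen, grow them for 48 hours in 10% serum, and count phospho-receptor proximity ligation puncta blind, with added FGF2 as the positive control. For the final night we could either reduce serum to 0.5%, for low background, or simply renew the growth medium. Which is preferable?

Review: The first option assumes that cells can be quietened without being otherwise changed. But a condition imposed to suppress noise is also a stimulus, and cells have time to respond. Tissue dissociated on ice for sequencing illustrates this: cold slows transcription, yet cells can still turn on stress genes that are then credited to the original tissue.

Your equivalent of the ice is low serum, although the error seen in this system runs the other way. Cellular FGF2 and basal phosphorylation can both decline, probably because making the ligand depends on serum. You would report no loop where one normally operates.

Renew the 10% serum for the main experiment, since starvation can erase the autocrine signal with your positive control unharmed. Keep 16 hours in 0.5% as a second arm. The evidence rests on one line, and results elsewhere with other cell types are mixed, so stain for FGF2 in both arms, using wells without added ligand. Because serum might itself activate the receptor, also check that the full-serum signal survives washing and 30 minutes in low serum, and use FGF2 knockdown to establish the source.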